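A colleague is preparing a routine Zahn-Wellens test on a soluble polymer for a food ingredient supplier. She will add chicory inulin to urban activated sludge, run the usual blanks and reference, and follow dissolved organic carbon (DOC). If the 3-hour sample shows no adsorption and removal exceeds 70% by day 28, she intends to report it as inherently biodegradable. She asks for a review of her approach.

Most people would take the DOC loss as the answer, and here they would be right. That reading goes wrong when carbon leaves solution after the 3-hour check without being mineralized, as can happen with a soluble sulfonated polyester. Her polymer is inulin, a natural polysaccharide that sludge microbes break down and respire. It passes by both oxygen uptake and DOC, so its disappearance gives the correct verdict. She should run the test as written and report inherent biodegradability on her 70% criterion.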